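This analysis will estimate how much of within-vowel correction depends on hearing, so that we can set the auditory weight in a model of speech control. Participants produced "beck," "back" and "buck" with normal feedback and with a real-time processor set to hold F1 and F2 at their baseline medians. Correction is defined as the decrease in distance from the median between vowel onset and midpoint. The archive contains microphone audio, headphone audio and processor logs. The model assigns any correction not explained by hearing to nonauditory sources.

The obvious estimate treats all correction in the held condition as nonauditory. We will not assume this, because imperfect tracking and filtering can leave something like half the natural deviation in the headphones. Responses to that remainder would be credited to other sources, understating the auditory weight.

We will first track both audio channels independently of the processor, at 5–30% and 40–60% of each vowel. Formants will be converted as c = 1200 × log2(F / baseline median), with offline medians specific to speaker, vowel and window. From D = sqrt(c1² + c2²), we will obtain each speaker's R = mean heard D / mean produced D. Normal feedback should give R near 1, and tracks will be inspected for errors and offsets. All ratios will be reported, and speakers with held-condition R of at least 1 will be excluded from fitting.

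The model will receive measured early heard deviations in place of zeros. Because their audibility is uncertain, the weight will be reported as conditional on speakers being able to use them. Unchanged correction will support independence from hearing only if heard deviation was negligible from early in the vowel.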